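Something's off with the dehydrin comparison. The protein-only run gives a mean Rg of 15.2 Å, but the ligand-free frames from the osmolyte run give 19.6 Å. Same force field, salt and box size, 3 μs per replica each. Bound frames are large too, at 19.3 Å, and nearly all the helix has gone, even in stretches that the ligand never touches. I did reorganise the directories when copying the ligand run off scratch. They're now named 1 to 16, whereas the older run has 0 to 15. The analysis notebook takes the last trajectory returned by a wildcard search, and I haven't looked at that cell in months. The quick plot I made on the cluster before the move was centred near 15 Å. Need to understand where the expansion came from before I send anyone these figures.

My best bet is that the notebook is loading a hot replica, assuming these are replica-exchange runs. That would explain the expansion without binding, the widespread helix loss and the earlier 15 Å plot. Wildcard order is arbitrary, and even alphabetical sorting puts 9 last.

- I'll print the loaded paths for both runs, identify each unscaled or lowest-temperature replica from its inputs and logs, and hard-code those paths. The old run could be wrong too.
- If the path is right, I'll plot Rg and helicity for all 16 and check against any scratch originals for mixed-up or demultiplexed files.
- Failing that, I'll make the protein whole across periodic boundaries and check the atom selection.

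Recovering about 15 Å and the helix would settle it, and I can regenerate the figures.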